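Seeing bacteria stall in broth containing an organic acid, a hurried reader would blame the acid alone. Yet in mildly acidic broth, strong phosphate buffer that is harmless by itself can greatly deepen the inhibition, possibly by raising the load of ions. The remedy is the weakest buffer that holds the pH.

Anything added in bulk to keep conditions right can shape the result, and its contribution stays hidden until somebody varies it.

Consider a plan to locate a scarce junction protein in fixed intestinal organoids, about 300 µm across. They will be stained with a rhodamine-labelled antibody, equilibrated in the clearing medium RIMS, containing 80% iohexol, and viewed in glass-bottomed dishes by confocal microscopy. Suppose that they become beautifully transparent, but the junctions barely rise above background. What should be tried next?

The bulk additive here is iohexol, which sets refractive index as phosphate sets pH. Fluorescence corresponds to growth, and the antibody, like the acid, could take blame that partly belongs to the medium. A good reagent might be thrown away.

In fixed tissue, iohexol and related iodinated contrast agents dim xanthenes, the dye family that includes rhodamine. More iohexol means less light, for reasons unknown. Whether this explains faint organoids is a suspicion to test. And whereas a buffer can often just be weakened, a clearing medium needs its index made up with something else.

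Try OPTIClear, which combines 32% iohexol with 25% 2,2'-thiodiethanol and 20% N-methylglucamine, all w/v, at pH 7–8. Image spare organoids in buffer, divide them between the two media, and reimage the same surface junctions with unchanged settings. After background subtraction, OPTIClear should retain more signal, though probably not all. Adopt the brighter medium, provided that it lets you see to the depth you need.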